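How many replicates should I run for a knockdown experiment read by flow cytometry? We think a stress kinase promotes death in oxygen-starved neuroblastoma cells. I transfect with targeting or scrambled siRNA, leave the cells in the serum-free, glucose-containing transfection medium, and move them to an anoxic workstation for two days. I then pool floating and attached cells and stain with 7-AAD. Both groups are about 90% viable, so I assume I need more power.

Restore the serum before adding replicates. Your scrambled control is hardly dying, so the knockdown has nothing to rescue. Neuroblastoma cells left without serum can ride out anoxia while glucose lasts, probably because they cut back on costly protein production.

Return them to growth medium with 10% fetal calf serum after transfection and let them resume dividing. Gas a fresh batch of that medium with 95% N₂/5% CO₂ for around 15 hours, and switch to it as the plates enter the workstation.

Try this with scrambled cells first, with and without serum, in anoxia and air, staining on days one, two and three. That check matters because findings vary between labs: the sparing effect comes from just one line, while some non-neuronal cancer lines fare worse on less serum. Select a time with substantial but submaximal death, and estimate replicates from that variability.

Add a 5 µg/mL cycloheximide arm, which should survive better. If the knockdown also protects, measure translation before calling your kinase a death signal, as it might merely support ATP spending.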